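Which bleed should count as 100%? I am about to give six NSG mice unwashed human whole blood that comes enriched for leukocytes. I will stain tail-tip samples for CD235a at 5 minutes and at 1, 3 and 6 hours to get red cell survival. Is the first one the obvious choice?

None of them represents full recovery. With that material, frequencies can rise for 2–4 hours, so your survival could top 100%. Sequestered cells may be coming back, or the first bleed may undercount. Bleeding sooner is not an established fix.

Leukoreduced packed red cells decline without that rise, although some have left the circulation by 5 minutes. Switch to those, at 7.58 × 10^8 in 200 µl, and add a 2-minute bleed as your fixed baseline. Report raw frequencies, and label their ratios to baseline as relative survival.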